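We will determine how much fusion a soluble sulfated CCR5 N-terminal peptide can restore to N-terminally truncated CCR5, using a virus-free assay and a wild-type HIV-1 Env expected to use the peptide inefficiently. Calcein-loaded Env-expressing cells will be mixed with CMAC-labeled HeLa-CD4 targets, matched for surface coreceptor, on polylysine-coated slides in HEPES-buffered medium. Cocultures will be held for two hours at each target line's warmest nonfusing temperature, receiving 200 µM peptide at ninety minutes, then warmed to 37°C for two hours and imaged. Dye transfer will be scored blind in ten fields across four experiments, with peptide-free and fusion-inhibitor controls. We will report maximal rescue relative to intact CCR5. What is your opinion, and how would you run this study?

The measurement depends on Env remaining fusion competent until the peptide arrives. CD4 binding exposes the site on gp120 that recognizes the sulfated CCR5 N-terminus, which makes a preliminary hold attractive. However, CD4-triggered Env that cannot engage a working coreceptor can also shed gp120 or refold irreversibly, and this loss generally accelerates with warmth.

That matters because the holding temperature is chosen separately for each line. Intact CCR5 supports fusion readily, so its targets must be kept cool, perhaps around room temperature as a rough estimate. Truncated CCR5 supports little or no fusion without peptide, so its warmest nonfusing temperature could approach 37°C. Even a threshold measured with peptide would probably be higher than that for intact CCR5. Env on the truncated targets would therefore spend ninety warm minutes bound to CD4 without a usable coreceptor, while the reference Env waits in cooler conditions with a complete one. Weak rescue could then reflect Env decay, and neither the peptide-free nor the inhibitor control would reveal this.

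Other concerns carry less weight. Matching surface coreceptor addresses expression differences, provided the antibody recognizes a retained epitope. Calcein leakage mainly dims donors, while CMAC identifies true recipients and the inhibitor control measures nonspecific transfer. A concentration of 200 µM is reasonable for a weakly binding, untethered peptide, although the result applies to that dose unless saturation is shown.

The remaining question is which conditions let the truncated receptor make use of the hold. Preserving Env is only part of it, because Env must also engage the coreceptor. That step should require the peptide and may be slow for this Env, so addition at ninety minutes leaves just half an hour for assembly. Cooling both lines to the intact receptor's threshold would equalize temperature, but risks stalling the weaker interaction further. Since the aim is maximal rescue, each line should stay as warm as it can without fusing.

The study should run with two changes. The 200 µM peptide should be added when the cells are mixed and remain present throughout, and the truncated line's warmest nonfusing temperature should be measured with peptide included. Each line is then held for two hours at its own threshold and warmed to 37°C for two hours. The result will describe capacity for rescue under favorable conditions, which late addition could substantially underestimate.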